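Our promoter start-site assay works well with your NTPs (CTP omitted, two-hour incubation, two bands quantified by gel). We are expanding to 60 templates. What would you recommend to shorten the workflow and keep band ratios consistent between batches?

Before ordering all 60, check that both starts on each template reach the same first C, since a variant that introduces an earlier one changes the products. Check the next C too, because trace CTP or misincorporation can carry polymerase on to it. If those Cs are as far apart as your starts, downstream RNA that reads through matches the upstream product's length, so even a reproducible longer band gives only an upper bound on upstream initiation.

Your leak may be small, so test templates with that spacing using the downstream start's γ-32P NTP, which labels only 5′ ends, with an inactive-enzyme control and no phosphatase. The long-to-short ratio, multiplied by the short band's molar amount in your usual assay under identical conditions, gives the amount to reassign from upstream to downstream. If both starts use the same nucleotide, use primer extension.

The biggest saving is probably the two-hour incubation. Run 5, 10, 20, 40 and 120 minute samples on three templates spanning your range of ratios, and take the shortest time that gives adequate signal and a stable ratio. Around 15 to 20 minutes is often enough. Long incubations allow more readthrough and RNA degradation, so if the ratio drifts, favor the early plateau and recheck any older results you want to compare.

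Move to a PCR plate and multichannel pipette, with templates prepared the same way and normalized to one concentration. Preincubate polymerase and DNA for ten minutes in a thermocycler, start with an NTP master mix, and stop in the same order with formamide containing excess EDTA. Heat and load directly, ideally with a comb matching your pipette spacing.

For consistency, control the nucleotides most tightly, because initiating NTP concentrations can change start selection. Make one three-NTP mix for the whole study and freeze single-use aliquots. Reserve one lot of each NTP and of polymerase, since trace CTP and enzyme activity can vary, and hold magnesium, salt and temperature constant.

Put two reference templates with different ratios in every batch, and an aliquot of one pooled, stopped reaction on every gel. A change in the pooled sample points to the gel or imaging, while a change only in the references points to the reactions. Run three replicates on separate days with plate positions shuffled, and report each band as a fraction of their sum from unsaturated scans. If you label internally, correct for the number of labeled residues in each product.

If gels remain the bottleneck, fluorescent primer extension on longer, four-NTP transcripts with capillary readout scales well, once checked against your current assay.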